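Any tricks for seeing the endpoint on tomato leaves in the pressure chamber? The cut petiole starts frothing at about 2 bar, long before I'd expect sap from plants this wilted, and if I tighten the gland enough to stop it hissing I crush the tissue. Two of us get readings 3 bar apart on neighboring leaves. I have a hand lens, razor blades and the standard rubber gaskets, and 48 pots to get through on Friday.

That early froth is almost certainly chamber gas escaping through the petiole's air spaces and whipping up liquid from cut cells. Keep blotting with tissue as you raise the pressure, slowing to about 0.1 bar per second near the expected value. The endpoint is when sap wells from the vascular bundles and immediately returns after blotting. If unsure, drop 1 bar and approach again, looking for agreement within about 0.3 bar. Light and view the cut from the side, wearing safety glasses and never leaning over the lid.

For the seal, wrap the petiole in PTFE tape or Parafilm, use the snuggest gasket, and tolerate a faint hiss, since crushing is worse. Leave only a few millimeters protruding. If froth still hides the bundles, try a terminal leaflet, and use the same type throughout if it works.

Your 3 bar gap probably reflects different endpoint calls, plus water loss after cutting. Bag each leaf before making one clean cut, and measure immediately. If stem water potential suits your question, foil-covered bags fitted an hour ahead reduce variation between leaves.

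Before Friday, both call the endpoint independently on six spare leaves, aiming to agree within 0.5 bar. On the day, have one person read while the other cuts. Allow four to five hours, working by replicate so time of day doesn't bias treatments.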